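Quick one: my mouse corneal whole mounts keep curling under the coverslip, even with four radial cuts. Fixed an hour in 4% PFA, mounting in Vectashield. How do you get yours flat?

Most often the cuts are too short or a rim of sclera is pulling the petals inward. Take the cuts about two thirds of the way to the center, and trim off the sclera and any iris, keeping the limbus only if you need it. Your fixation is reasonable.

- Make the cuts by pressing straight down with a fresh blade, and split any stubborn petal to give five or six.
- Lay the cornea epithelium up in a little PBS, spread the petals with a fine brush, and wick away the liquid. Let it grip the slide for about a minute without drying out.
- Use only about 15 to 20 microliters of Vectashield under a 22 mm coverslip, since excess lets the tissue float and curl.
- Put a weight of roughly 10 to 20 grams on the coverslip for an hour or overnight, cold and dark, and seal with nail polish before removing it. Go lighter if you need accurate depth measurements.

If they still lift, switch to a setting mountant such as ProLong Gold and cure it under the weight, or try 30 minutes of fixation on the next batch. Your curled samples can usually be saved by floating the coverslip off in PBS, extending the cuts and remounting.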